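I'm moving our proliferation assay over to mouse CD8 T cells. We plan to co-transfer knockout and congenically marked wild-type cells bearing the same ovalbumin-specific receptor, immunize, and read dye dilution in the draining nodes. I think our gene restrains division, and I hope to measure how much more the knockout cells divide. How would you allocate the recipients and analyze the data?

I would split them about evenly between your planned mix and one containing wild-type littermate cells plus the same marked reference cells. In mouse B cells, wild-type partners of HVEM-deficient cells can divide less, which can explain most of the apparent mutant advantage. That doesn't establish the same behavior in your T cells, but it is a reason to check a baseline that your single mix would take on trust.

1. Run both groups together, matching marker arrangement, input ratio, cell dose and immunization.
2. Record each population's own highly divided fraction. Shares of recovered donor cells cannot tell you which side changed.
3. Plot all four populations, and calculate knockout minus littermate.
4. Calculate reference with knockout minus reference with littermate. This is the check on your baseline.
5. Subtract the second difference from the first for the corrected gap. Obtain intervals for all three, using recipients as replicates and experiments as blocks.

Wide intervals support only a difference relative to competing wild-type cells. Assign the whole gap to the knockout only when the step 4 interval excludes any meaningful contribution from its partners.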